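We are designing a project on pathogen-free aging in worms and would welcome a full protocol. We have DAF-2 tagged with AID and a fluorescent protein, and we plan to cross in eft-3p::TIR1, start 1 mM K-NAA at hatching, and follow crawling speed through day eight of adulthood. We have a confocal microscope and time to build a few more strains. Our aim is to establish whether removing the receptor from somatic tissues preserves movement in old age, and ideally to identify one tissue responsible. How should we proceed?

Build the project around measuring DAF-2 in germ cells. With sustained auxin, eft-3p::TIR1 can deplete a target there as well as in the soma, so faster old worms would not by themselves locate the effect. This is known for DAF-16, but other targets may behave differently and results differ between labs. Test your own strain as follows.

1. Delay auxin by 24 hours, because earlier DAF-2 depletion in intestine, muscle or hypodermis can cause dauer entry. Use one schedule for all strains.

2. Prepare tagged driver animals with and without auxin, plus tagged animals lacking TIR1. You need the last group because both eft-3p::TIR1 and sun-1p::TIR1 can partly deplete targets without auxin.

3. Image at the ages when you score movement, using fixed settings, and confirm that somatic DAF-2 is lost.

4. Find the gonad's middle plane with an independent marker. One workable measurement is the average of three distal regions, each about 9.7 × 12.9 μm. Subtract background from animals carrying only the driver and marker, then compare the groups.

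5. Run germline sun-1p::TIR1 alongside eft-3p::TIR1, and verify that it removes the germline receptor. This tests whether germline loss is sufficient to preserve movement.

6. Follow up with a single-tissue driver such as intestinal ges-1p::TIR1, and verify that germ cells keep their signal. This costs another strain and tests whether loss in that tissue is sufficient, without excluding effects on other somatic cells.

Then let the germline measurement decide. If the signal survives eft-3p treatment, keep that driver and report the values. If it is too dim to judge, describe sparing as unverified and rely on the comparisons in steps 5 and 6. If it drops, examine the germline role, and claim somatic action only after another driver or a shorter exposure preserves movement while measurably leaving germline DAF-2 in place.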